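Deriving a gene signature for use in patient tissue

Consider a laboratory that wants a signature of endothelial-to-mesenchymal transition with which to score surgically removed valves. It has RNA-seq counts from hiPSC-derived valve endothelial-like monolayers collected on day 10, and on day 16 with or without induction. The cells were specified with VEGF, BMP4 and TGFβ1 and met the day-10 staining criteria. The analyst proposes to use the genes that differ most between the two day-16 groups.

Data of this kind arise when one culture is approved, divided between treatments and grown for six more days. Both portions can change during that interval. Even with little initial ACTA2, the untreated portion may become mesenchymal, most likely through its earlier exposure to BMP4 and TGFβ1. Genes that rise in both groups then cancel, and the signature omits central features of the transition.

Before selecting genes, cluster all three groups. Sound controls sit with day-10 samples and show no marked gain in COL1A1, POSTN, CDH2 or TWIST1. Controls that sit with induced samples call for a new differentiation.

Start this from monolayer progenitors produced with Wnt3a/BMP4 and subsequently FGF2/BMP4. Between days 4 and 10, supply E6 with VEGF at 100 ng/mL as the sole specification factor. Maintain that medium in controls, and replace VEGF with 100 ng/mL FGF2 plus 50 ng/mL TGFβ1 for induction.

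Because results are inconsistent across laboratories, repeat the clustering for every line. The cells are also less mature than adult valve endothelium, so the signature needs validation in tissue.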